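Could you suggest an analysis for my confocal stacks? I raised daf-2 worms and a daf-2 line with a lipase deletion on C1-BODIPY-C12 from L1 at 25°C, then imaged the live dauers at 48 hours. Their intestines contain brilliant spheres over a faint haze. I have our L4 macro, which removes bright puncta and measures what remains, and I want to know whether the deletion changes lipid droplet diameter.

Turn off the removal step and measure the spheres. Gut granules take this dye most brightly in late non-dauer larvae, but in newly formed daf-2 dauers the bright structures are predominantly lipid droplets. Your macro would erase what you want to measure.

Confirm this by imaging daf-2; glo-4 dauers, which lack gut granules, at the same age with identical labelling and settings. If the spheres persist, granules contribute little. If they vanish, they were probably granules, and you should take your diameters from fixed, stained animals.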